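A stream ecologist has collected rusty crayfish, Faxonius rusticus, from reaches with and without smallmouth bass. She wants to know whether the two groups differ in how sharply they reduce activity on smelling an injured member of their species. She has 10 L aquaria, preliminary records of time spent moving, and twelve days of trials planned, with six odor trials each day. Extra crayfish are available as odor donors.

**1. The standard practice is to sacrifice a donor daily, which makes donor and day inseparable. What could replace it?**

She could freeze one pool from three donors, using a quarter as many animals and keeping the source constant. In northern crayfish, wound rinse retains activity for about a month at −20°C, even when diluted to one donor per 10 L before dosing. The evidence against freezing is thin, but laboratories do not all agree, and she must verify the approach for rusty crayfish.

**2. What should she do at the bench?**

She should chill three donors, including a male and a female, for ten minutes, then kill them by midline splitting without anesthetics. Next she sections both claw palms and three abdominal joints, rinsing both sides of each cut with 10 mL of water per side. She filters and pools the resulting 300 mL, reserves a little for immediate testing, and promptly freezes the rest at −20°C as 15 mL aliquots, leaving several spare.

One aliquot, thawed and diluted to 150 mL, covers a day. Each aquarium receives 20 mL within about 5 cm of its occupant. Multiplying one donor per liter by 0.020 L and dividing by 10 L gives an exposure of 0.002 donors per liter. Anything unused after about 3.5 hours is discarded.

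**3. What must she see before relying on this stock?**

She needs to compare fresh rinse, thawed rinse and water. Animals are watched for five minutes before and after dosing, with food odor preceding each period, and must move for at least 30 seconds at baseline. The score for time moving is (after − before)/before.

If both rinses score similarly and below water, she can proceed, spreading water controls across the study to detect fading. If only fresh rinse works, freezing is the likely problem. If neither works, she should revisit the dose and assay before judging storage. Even matching responses cannot exclude some potency loss, because the dose may be saturating.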